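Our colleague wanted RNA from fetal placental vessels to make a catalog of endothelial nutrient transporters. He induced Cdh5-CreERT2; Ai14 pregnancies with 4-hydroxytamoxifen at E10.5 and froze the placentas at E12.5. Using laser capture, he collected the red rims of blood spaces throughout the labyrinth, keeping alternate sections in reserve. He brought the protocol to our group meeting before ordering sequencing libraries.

He should hold the order, because those rims probably include trophoblast. Induction at E10.5 turns on tdTomato in sinusoidal giant cells and the MCT1-positive first syncytial layer, both of which face maternal blood. The MCT4-positive second layer stays unlabeled. Most fetal endothelial cells and about 70% of hematopoietic progenitors are red as well, so color cannot distinguish the two circulations. Trophoblast transporters would enter his catalog as endothelial genes.

The remedy is to recapture using Endomucin or CD34 to select vessels. On reserved sections, he should first examine tdTomato, MCT1 and MCT4 by confocal microscopy, and exclude red structures on the maternal side of the MCT4 band. This also checks the labeling pattern, for which evidence is still slim. Cells within vessel lumens should be avoided.

The layers are too thin for a laser to separate cleanly, so he should confirm each interesting transporter in tissue alongside an endothelial marker. A low MCT4 signal would not establish purity, because it says little about the trophoblast populations that carry the reporter.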